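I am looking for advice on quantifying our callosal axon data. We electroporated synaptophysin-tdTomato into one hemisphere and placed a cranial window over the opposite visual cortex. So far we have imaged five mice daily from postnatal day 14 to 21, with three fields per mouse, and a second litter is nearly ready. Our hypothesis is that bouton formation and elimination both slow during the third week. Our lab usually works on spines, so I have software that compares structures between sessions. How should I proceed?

The most important decision is to leave the spine software's matching step out. At these ages, puncta change position, split and merge within minutes, and mobile ones may cover tens of micrometers in an hour. Every relocated bouton would enter your table as both eliminated and formed. Because travel lessens with age, this error alone could appear to confirm your hypothesis. Restricting the analysis to large boutons still leaves movers, and relaxing the distance limit invites false matches.

Proceed as follows.

1. Recover each field's volume from its vessel shadows. Count in 3D with one set of parameters, starting with apparent diameters of 0.5–5 µm. Rearrangement inside the volume will not affect this count.
2. Remove sessions where bone has encroached or mean punctum intensity has changed, as both alter detection.
3. Convert counts to density, D = count/volume, and calculate 100 × (D₂ − D₁)/D₁. Use three-day bins if the values are noisy.
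4. Inspect all fifteen trajectories before averaging, and include mouse as a random effect. These describe net change, so a flat line could conceal balanced gain and loss.
5. In the second litter, record a stack every 30 seconds for up to 30 minutes at each age.
6. Build 3D tracks, beginning with a movement threshold of 0.1 µm/s and verifying that it clears stationary jitter.
7. State the proportion moving within five minutes for small and large puncta separately. Set the boundary with a Gaussian mixture fitted to diameters, using 2.5 µm as a reference point.
8. Describe mobile puncta by speed, and by path length and net displacement, each divided by recording duration.
9. Express splits and merges separately as 100 × events/(puncta × minutes).

Expect most puncta to sit still during any one movie. The evidence here is limited, hourly travel is an extrapolation, and the daily overcount has not been quantified. Without postsynaptic labeling, describe your objects as puncta rather than synapses.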